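Simulated digestion is meant to show how much drug an oily formulation keeps in the watery contents of the gut. With some formulations, that amount plunges within minutes of adding enzyme, possibly because digestion products briefly overload the fluid. It then partly recovers, so the final sample understates the fall.

Yeast geneticists test how well silenced DNA is protected by switching on a foreign polymerase that tries to transcribe it. The block is strong at two hours, but looks feeble after continuous exposure, perhaps because the enzyme exploits occasional openings.

The mechanisms differ, but in each the later events conceal the earlier ones.

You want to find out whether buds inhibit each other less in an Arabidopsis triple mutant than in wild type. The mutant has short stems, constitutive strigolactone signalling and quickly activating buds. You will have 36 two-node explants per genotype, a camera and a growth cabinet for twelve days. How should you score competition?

Your target is a state that may end before the assay does. Whenever recovery has time to act, the closing value understates what came before. Match the parts:

| Case | Early effect | Later change | False reading |
|---|---|---|---|
| Digestion | Drug leaves the fluid | Drug returns | Little loss |
| Yeast | Transcription is blocked | Block leaks | Poor protection |
| Explant | One bud suppresses the other | Leader stops, second catches up | Weak competition |

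This handover occurs in some lines with constitutive strigolactone signalling plus other changes, even within ten days. Two long branches therefore show weak competition only if they elongated together. The usual index, longer bud length divided by combined length, cannot tell you that at the endpoint. Nor can you simply borrow the early sample used for drugs or yeast, because an early index is not a validated correction.

Photograph and measure both buds every day. Count a bud as active above about 2.5 mm/day, and calculate the index only for explants with an active bud. Before interpreting it, trace each explant's top length against its bottom length. Classify the path as simultaneous (diagonal), dominant (along an axis) or sequential (along an axis, then turning towards the diagonal), and compare the proportions between genotypes.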